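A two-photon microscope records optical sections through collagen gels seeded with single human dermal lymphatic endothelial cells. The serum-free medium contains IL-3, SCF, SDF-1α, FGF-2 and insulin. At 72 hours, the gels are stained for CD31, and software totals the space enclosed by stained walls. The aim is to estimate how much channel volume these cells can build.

Enclosed volume equals what opens minus what collapses. These five factors suit blood endothelium, but lymphatic cells mostly make cords that appear to disintegrate, leaving little to measure. If contraction and regression signals are responsible, which remains unproven, they must be opposed from the outset. Therefore, supplement the first feed with 10 µM forskolin and 100 µM IBMX to elevate cyclic AMP, 10 µM SB239063 against p38, and 10 µM tubacin against HDAC6. Renew everything at 48 hours. Hollow branches should develop by 48–72 hours without VEGF-C or phorbol ester. Evidence is mainly visual, so image unsupplemented gels alongside.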